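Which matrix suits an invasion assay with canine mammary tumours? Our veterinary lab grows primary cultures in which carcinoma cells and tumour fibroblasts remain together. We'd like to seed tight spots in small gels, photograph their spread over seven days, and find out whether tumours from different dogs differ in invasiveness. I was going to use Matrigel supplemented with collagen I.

**Best answer:** Adding collagen is the customary way to encourage invasion, but it can contract and wreck small, densely seeded tumour and fibroblast gels in about five days. That is established for head and neck cultures, so your mammary cells need checking.

Seed on top of pure Matrigel, 4 mg/mL. Feed half complete Endothelial Cell Growth Medium 2 and half DMEM/F12 with 10% serum, conditioned by cancer-associated fibroblasts, to promote invasion. Photograph whole pilot gels daily for a week. If they stay intact and the cells invade, compare your dogs this way.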